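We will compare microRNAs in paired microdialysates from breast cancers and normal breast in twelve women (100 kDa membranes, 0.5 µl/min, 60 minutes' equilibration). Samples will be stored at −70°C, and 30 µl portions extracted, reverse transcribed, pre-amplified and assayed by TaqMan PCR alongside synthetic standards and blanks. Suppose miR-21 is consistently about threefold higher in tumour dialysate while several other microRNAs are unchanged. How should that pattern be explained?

Routine microRNA handling was developed largely on tissue and plasma. Stability in plasma depends on vesicles and Argonaute complexes, which a 100 kDa membrane should mostly exclude. Dialysate may therefore contain less protected RNA, and small ribonucleases can cross the membrane too. Degradation during collection or thawing is thus a reasonable concern.

To create this pattern, however, degradation would have to remove about two thirds of miR-21 specifically from the normal samples, woman after woman, while leaving the other microRNAs balanced. Paired samples share their handling, so common losses largely cancel, and variable losses mainly add scatter. More ribonuclease in one tissue should shift several microRNAs together. Storage at −70°C contributes little decay. Handling is therefore an unlikely explanation, provided the unchanged microRNAs are well above the blanks.

Microdialysis also relies on comparable probe recovery, which can differ between dense tumour and fatty breast, while insertion releases RNA from injured cells. Yet mature microRNAs are nearly identical in size, so a threefold difference in recovery or general leakage should also appear across the panel. Some release from injured cells may persist after an hour, but a selective rise would still reflect tissue richer in miR-21.

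The pattern is best explained as a real, selective increase in extracellular miR-21 at the tumour site, consistent with its well-established abundance in breast cancer cells and associated stroma. The threefold figure applies to the fraction that crosses the membrane. It does not measure total interstitial miR-21 or distinguish active secretion from passive release.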